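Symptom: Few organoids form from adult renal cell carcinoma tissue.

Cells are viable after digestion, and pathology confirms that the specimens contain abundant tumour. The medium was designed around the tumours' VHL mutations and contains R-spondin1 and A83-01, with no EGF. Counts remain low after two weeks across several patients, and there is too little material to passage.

Most people first add more of every supplement. Counts may rise, but normal kidney cells can then take over.

Instead, add EGF at 50 ng/mL and remove R-spondin1 and A83-01. Despite VHL loss, these cancers usually depend on supplied EGF, while the other two mainly benefit normal epithelium.

To confirm, seed tumour and normal kidney equally in complete medium and with each factor left out. After two weeks, adopt omissions that preserve tumour counts but reduce normal counts, each relative to its own complete-medium control. Purity is not guaranteed, so monitor tumour mutations across passages.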